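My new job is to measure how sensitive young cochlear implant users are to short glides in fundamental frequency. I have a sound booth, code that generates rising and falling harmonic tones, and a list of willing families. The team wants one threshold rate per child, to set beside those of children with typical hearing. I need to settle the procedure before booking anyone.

What could drive an answer besides the glide? If I ask whether a lone sweep rose or fell, height will, because high sounds invite "up". Roving the frequency leaves that habit intact, and the steepest falls, reaching highest, could score worse than gentler ones.

So each trial needs a single shared range, from a random 100–150 Hz base to that base times 2^(rate × duration). I will play a standard of random direction, then its twin and its reverse in either order, and ask for the odd one. That largely removes the bias, though I can then claim only discrimination.

Implanted children need around 2.5 octaves/s, roughly five times what hearing children need. The evidence is slim, so I will start with 0.17 to 11 and recenter individually.

Their scores may also level off far below perfect. My Weibull fits against log rate, one per target direction, therefore get a broad lapse prior of 0 ± 30%. I will set threshold at d′ = 0.77, summing the two fitted accuracies' z scores. Before trusting it, I will check that steep falls have not become harder.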